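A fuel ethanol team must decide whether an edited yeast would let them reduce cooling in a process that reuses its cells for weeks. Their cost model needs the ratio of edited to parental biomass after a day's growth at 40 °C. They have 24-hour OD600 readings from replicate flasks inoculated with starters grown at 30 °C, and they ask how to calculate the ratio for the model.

The model needs sustained performance, whereas these readings come from newly warmed cells. After n doublings, roughly 1/2^n of the material made at 30 °C remains per cell. Such carryover might explain why benefits can stay hidden for a day or two, pulling the ratio toward one. Saturation caps n, so further doublings require dilution. Therefore, passage both strains at 40 °C about seven times, resetting to OD600 0.1 every 24 hours with a transfer volume of 0.1 × final volume / measured OD600. Once plotted daily densities stop drifting, divide the edited strain's stable mean by the parent's.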